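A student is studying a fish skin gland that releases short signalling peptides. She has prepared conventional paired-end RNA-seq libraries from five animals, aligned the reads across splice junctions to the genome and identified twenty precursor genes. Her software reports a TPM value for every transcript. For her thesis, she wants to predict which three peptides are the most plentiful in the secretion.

**What matters most when she ranks the genes?**

She should count only within each coding sequence (CDS), after checking its boundaries against the alignments. Depth is aligned CDS bases divided by CDS length, with mate overlaps counted once and multimappers shared fractionally. She scales each sample so that the depths of all coding genes total one million, then ranks the five-animal means.

**Why might the software's values mislead her?**

They include untranslated regions. A short precursor can have a sparsely covered CDS followed by a long, heavily covered 3′ UTR. Those reads encode no peptide, yet they can lift a minor product into her top three, even after division by transcript length.

**What should she check before naming the winners?**

She should plot coverage for the leaders and any sharply reranked genes, looking for reads across the mature peptide and favouring the CDS result wherever UTR reads explain the difference. Evidence for the correction is limited, and RNA cannot reveal translation, processing or peptide survival, so mass spectrometry of the secretion is her best independent check.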